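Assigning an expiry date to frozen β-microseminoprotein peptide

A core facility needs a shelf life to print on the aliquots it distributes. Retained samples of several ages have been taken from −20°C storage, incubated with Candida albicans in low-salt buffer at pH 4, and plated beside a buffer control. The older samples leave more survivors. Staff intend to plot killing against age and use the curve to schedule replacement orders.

Likely cause: The curve may track reversible inhibition, which would have you replacing usable stock. Trace calcium probably binds the stored peptide and stays with it even in acidic buffer with no calcium added.

Check: Before fitting anything, assay each age with and without equimolar EDTA, premixing peptide and chelator for 25 µM each. Include buffer alone, EDTA alone, and fresh peptide of the same sequence with EDTA. Incubate replicates of about 10,000 cells for four hours at 37°C, then plate. Percent killing is 100 × (1 − treated colonies / control colonies). Use EDTA alone as the control for chelated samples and buffer for the others.

Action: Plot both curves and take the pass mark from fresh material. Label rescued stock as requiring EDTA. Reject stock only after repeated failures with valid controls, including a twofold EDTA excess with its own control.

Limits: Users who cannot tolerate a chelator need the date from the unchelated curve. The rate of loss is not established, so measure it locally. EDTA cannot reverse degradation.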